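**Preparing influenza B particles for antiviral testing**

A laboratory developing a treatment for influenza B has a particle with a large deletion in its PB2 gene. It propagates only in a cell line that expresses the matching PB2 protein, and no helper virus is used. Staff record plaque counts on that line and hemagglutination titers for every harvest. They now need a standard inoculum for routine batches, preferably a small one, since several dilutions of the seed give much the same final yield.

The inoculum should be chosen by the antiviral activity of the harvest. Once the cell makes PB2, the shortened segment contributes nothing needed for growth, and both routine assays can count particles that have lost it. A dilute inoculum lets such particles infect cells alone and leave descendants like themselves. A denser one allows co-infection to return the segment. Thus an apparently normal harvest may hold much less interfering RNA and suppress virus over ten times less effectively.

Begin with a tenfold series of production multiplicities from about 0.1 to 0.0001. Follow each culture and collect it when its own plaque titer peaks, before activity declines.

Next, extract RNA from the released particles. Quantify the shortened segment by RT-qPCR with a primer across the deletion junction, and quantify two essential segments, such as 5 and 8. The index of retention is:

Ratio = shortened segment copies ÷ [(segment 5 copies + segment 8 copies) ÷ 2]

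A falling ratio with concordant references points to loss. Repeat the measurements, as qPCR and plaque counts may vary by 40–50%. Also screen all segments by RT-PCR for new deletions, remembering that correct bands cannot reveal whether every particle is complete.

The deciding test is interference in cells that lack PB2. Include a light challenge, around 0.01 infectious units per cell, because a challenge near 10 can make strong and weak batches look alike. Measure the output by plaques on non-complementing cells, since hemagglutination also detects defective progeny.

Adopt the most suppressive condition, with RNA content and titer as joint support. Abundant RNA alone is insufficient, as the densest inoculum can give lower potency. Repeat the assessment after any change of seed or scale.

This reasoning rests on limited influenza A evidence, with loss inferred from bulk RNA. For influenza B, 0.01 is only a first guess for the screen to test. MDCK cultures with trypsin also reveal little about protection through interferon.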